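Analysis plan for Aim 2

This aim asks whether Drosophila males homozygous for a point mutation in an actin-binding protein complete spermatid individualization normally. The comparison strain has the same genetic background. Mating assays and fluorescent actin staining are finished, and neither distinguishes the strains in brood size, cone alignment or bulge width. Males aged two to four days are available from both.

Classification will rest on transmission electron microscopy, because moving cones need not enclose spermatids and fertility can survive failure in about half the cysts. The frequency of such masking is unestablished. We will cross-section testes from several males per strain and score mature, central cysts with differentiated mitochondria and electron-dense major derivatives, each once. The two separate endpoints will be the per-male fractions of cysts with incomplete enclosure of the 64 spermatids and with retained cytoplasm. We will declare normality only if both match controls within a margin fixed before imaging.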